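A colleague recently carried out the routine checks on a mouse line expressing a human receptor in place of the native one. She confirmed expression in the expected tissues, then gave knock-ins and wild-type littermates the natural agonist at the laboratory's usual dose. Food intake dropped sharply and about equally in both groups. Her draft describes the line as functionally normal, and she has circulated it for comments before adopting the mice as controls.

Matching responses like these arise either when the receptors are equally sensitive or when the dose is large enough to drive both to the maximal effect. Usual doses are selected for strong effects, so her experiment cannot tell these cases apart. With humanized MC4R, for instance, about 200 pmol of intracerebroventricular α-MSH can mask a weakness apparent at about 40 pmol, and customary nanomole doses are higher still. Those figures are tentative, and each receptor needs its own titration.

I recommend keeping her agonist and reducing it in three- to fivefold steps in wild-type littermates to find the least that works consistently. She should then compare genotypes with vehicle, that amount and a fivefold larger amount, normalize to individual baselines, and test the genotype-by-dose interaction.

A deficit seen only with the smaller amount would indicate lost sensitivity, with the larger confirming that the receptor can respond. Maximal effects at both would require another step down. She should also compare body weights. For now, the draft can claim only that the line responds to a strong dose.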